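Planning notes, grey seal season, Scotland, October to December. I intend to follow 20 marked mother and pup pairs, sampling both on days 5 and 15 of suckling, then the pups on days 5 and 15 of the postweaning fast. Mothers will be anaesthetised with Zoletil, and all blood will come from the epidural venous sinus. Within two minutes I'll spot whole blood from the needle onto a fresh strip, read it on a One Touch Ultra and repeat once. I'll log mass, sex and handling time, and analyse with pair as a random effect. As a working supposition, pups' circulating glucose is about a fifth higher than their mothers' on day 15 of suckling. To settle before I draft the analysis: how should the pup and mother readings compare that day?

The One Touch Ultra measures an enzyme-generated current in whole blood and converts it to a plasma-equivalent value, assuming human blood with a haematocrit of roughly 30 to 55%. More red cells slow diffusion to the electrode and lower the reading. Seal haematocrit often lies near or above the top of that range, and it changes with age and anaesthesia. Pups on day 15 are also feeding on milk that is roughly half fat, so their blood can be heavily lipaemic, a further departure from what the strip was calibrated for.

A proportional error shared by both groups would preserve the ratio. Here, though, mothers and pups differ in age, feeding state and drug exposure. At a rough 1% change in reading per haematocrit point, a ten-point difference between them could move the gap by half its supposed size. Reading promptly prevents glycolysis, but duplicate strips and a random effect for pair cannot remove this bias.

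I will therefore measure packed cell volume, score lipaemia and promptly separate plasma from fluoride tubes for a laboratory glucose assay, with lipid cleared or blanked. That comparison needs to cover mothers and pups at each stage.

I cannot assume the pups will read a fifth higher. Both groups may well read low, by different amounts, so the gap could be shrunk, erased or exaggerated. The day 15 comparison should rest on plasma glucose unless the meter passes that check.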